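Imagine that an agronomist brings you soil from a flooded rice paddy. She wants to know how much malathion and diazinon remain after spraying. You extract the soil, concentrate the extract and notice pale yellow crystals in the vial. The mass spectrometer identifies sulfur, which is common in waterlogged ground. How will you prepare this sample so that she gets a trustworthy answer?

You might rule out copper because it attacks these insecticides. Ask which copper, though. Fine powder can cause severe losses, whereas well-rinsed coarse granules typically cost only a tenth to a fifth in solvent, even overnight in the cold.

So take pure 10–40 mesh granules and activate them in concentrated hydrochloric acid. Triple-rinse with ultrapure water, then methanol, then dichloromethane. Spoon them in until additions stop tarnishing, chill overnight, and add more if tarnishing resumes. Performance in soil extracts is unproven, so verify it with a spiked portion of hers.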